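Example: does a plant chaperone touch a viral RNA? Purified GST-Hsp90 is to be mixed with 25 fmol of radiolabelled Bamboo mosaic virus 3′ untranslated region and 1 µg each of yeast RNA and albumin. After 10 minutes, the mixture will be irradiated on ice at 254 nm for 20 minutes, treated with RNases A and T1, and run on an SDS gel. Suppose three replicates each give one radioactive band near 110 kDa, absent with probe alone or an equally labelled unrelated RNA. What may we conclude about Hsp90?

I start with what the band represents. Light at 254 nm joins RNA to protein essentially at points of contact, and the RNases leave a small labelled remnant. Plant Hsp90 at roughly 80 kDa plus GST at 26 kDa fits 110 kDa, whereas albumin or free GST would run much lower.

The probe-alone lane lacks the tag as well as Hsp90, so could GST be making the contact? It would have to select this viral RNA over the unrelated probe, despite yeast RNA in a mass excess of roughly several hundredfold. GST has little affinity for RNA, and incidental cross-linking should label it with either probe, so I find that unlikely. A bacterial contaminant would need both that selectivity and the fusion's size, which is also a stretch. A GST-only lane would be a useful confirmation, and I expect it to be blank.

I also wonder whether equal labelling makes the probes equally detectable. Cross-linking favours uridines, and only label near the contact survives digestion, so sequence differences don't cancel exactly. That prevents me from turning band intensity into relative affinity. It could exaggerate the apparent selectivity, but it cannot create the positive cross-link.

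I would conclude that Hsp90, as a purified fusion, directly contacts the Bamboo mosaic virus 3′ untranslated region in vitro, with an apparent preference over the unrelated RNA and no need for another plant or viral protein. This does not yet establish the affinity, the binding site or a role in infected cells.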